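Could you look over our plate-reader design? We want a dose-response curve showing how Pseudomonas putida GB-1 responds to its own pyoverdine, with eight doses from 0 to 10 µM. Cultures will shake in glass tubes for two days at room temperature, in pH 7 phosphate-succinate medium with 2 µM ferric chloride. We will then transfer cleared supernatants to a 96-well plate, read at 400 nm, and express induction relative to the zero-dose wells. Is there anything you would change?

Change the iron source, because every point on your curve depends on those zero-dose wells. Under your growth conditions, 2 µM FeCl3 induces GB-1 to make pyoverdine without any supplement. Your top dose will finish below that reference and look purely inhibitory, whichever instrument reads it. Fresh 2 µM FeSO4 keeps the reference close to zero, and against it just 1 µM pyoverdine brings the final concentration to tens of micromolar.

1. Dispense the eight doses in triplicate into acid-soaked, thoroughly rinsed tubes, making sure that 1 µM is among them.
2. Dissolve FeSO4·7H2O just before use, pass it through a 0.2 µm filter, and add it to 2 µM. Put it in last as a precaution against precipitation. Keep your ferric series in parallel.
3. Grow and clear the cultures as planned.
4. Correct the blanked well readings to a 1 cm path, divide by 0.019 to get µM, and subtract each dose.

Ratios to a near-zero reference are unstable, so plot net micromolar production against dose, and present the FeSO4 series as your induction curve.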